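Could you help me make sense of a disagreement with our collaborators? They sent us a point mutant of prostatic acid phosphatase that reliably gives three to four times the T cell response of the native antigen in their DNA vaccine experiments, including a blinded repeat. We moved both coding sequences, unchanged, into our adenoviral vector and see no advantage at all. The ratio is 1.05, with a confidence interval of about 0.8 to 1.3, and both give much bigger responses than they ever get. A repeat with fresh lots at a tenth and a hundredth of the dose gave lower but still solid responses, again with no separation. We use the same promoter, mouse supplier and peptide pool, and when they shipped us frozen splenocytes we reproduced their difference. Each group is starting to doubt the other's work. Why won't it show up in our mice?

You're probably both right, because a potent adenoviral vector can hide an advantage that shows in a weaker format such as DNA. Reproducing their difference with their splenocytes clears your assay, and your confidence interval excludes anything near threefold, but only for this vector in mice. The dose reductions make a ceiling on the T cell response unlikely, but don't exclude saturation within each transduced cell.

I'd consider three explanations, in this order:

1. The mutation improves antigen supply or handling. DNA vaccination produces little antigen and relies heavily on cross-presentation, so better stability or secretion can matter greatly. Adenovirus reaches different cells, expresses strongly in each and supplies its own inflammation. Lowering the dose mainly reduces the number of transduced cells, so each may still make enough antigen to mask the poorer design, though this mechanism is unproven. Compare protein in lysates and supernatants from both plasmids and both viruses.
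2. Their plasmid preparations differ. Supercoiled content, endotoxin, concentration or an unnoticed backbone change could favour the mutant, even in a blinded repeat. Ask whether they used independent preparations, then sequence both whole plasmids and remake them together, endotoxin free.
3. The mutation creates a helper epitope, which matters less when adenoviral proteins already provide CD4 help. Test native and mutant peptides spanning the site by intracellular staining, separating CD4 from CD8 responses.

The deciding experiment is to run both antigens in both platforms in your facility, using fresh plasmids and their exact schedule and delivery method, including electroporation if they use it. Start with eight to ten mice per group plus empty vector controls, code the samples, and test the interaction between antigen and platform on log-transformed responses. Agree the analysis together and invite their operator to do the injections.

If the advantage appears only with DNA, it's platform dependent. If it disappears, have them test the fresh plasmids against their old ones, which separates a preparation effect from a site effect.

Then choose according to the intended product. If only adenoviral performance in mice matters, the native antigen will do. Otherwise I'd keep the mutant if its advantage holds, since it does about as well in your vector and could benefit a DNA prime with an adenoviral boost. For patients, compare both viruses in human monocyte-derived dendritic cells, paired within about six donors, since a tie in mice needn't hold in human cells. Measure antigen and viability at 48 hours, and autologous T cell expansion if feasible. Better tumour protection still needs testing directly.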